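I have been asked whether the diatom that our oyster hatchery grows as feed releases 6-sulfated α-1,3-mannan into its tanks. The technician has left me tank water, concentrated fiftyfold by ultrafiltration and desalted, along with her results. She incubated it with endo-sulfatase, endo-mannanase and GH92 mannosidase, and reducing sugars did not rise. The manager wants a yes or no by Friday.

Flat readings like these arise when the mannan is absent, but also when ultrafiltration retains it alongside polymers that block the enzymes. Active enzymes can fail completely on such exudate, so my answer for now is "inconclusive."

I need to enrich the glycan by anion exchange first. I will load about 200 mL of filtered tank water, wash with 1.35 M NaCl, elute with 2.5 M and desalt. Because this strain is new to me, I will also collect salt steps and locate the mannose-rich fractions by acid hydrolysis.

Then I will repeat the digest beside a heat-inactivated control and read reducing sugars with PAHBAH. The product is mostly mannose-6-sulfate, so a free mannose kit would only work after I added an exo-acting mannose-6-sulfate sulfatase.

The evidence for inhibition is thin and the inhibitor is unidentified, so I will check any negative by spiking pure mannan into both eluate and buffer. A smaller gain in the eluate means more purification. Matching gains let me tell the manager "not detected."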